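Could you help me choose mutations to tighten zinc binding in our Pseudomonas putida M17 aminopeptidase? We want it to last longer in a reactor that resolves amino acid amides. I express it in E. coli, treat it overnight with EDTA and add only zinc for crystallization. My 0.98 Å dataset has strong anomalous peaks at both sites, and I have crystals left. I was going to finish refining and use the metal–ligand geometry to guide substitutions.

Before choosing residues, find out whether that geometry belongs to zinc. Your preparation could have left E. coli manganese in both sites, in which case you would be designing around the wrong complex. There is too little evidence to say how likely this is. However, your peaks offer no reassurance, since manganese also produces them at 0.98 Å, and refinement can conceal the mismatch in occupancy or B-factors. Here is the order I would follow.

1. Back-soak a spare crystal so that zinc in the liquor does not mislead you, then measure its X-ray fluorescence. Look at 8.64 keV for zinc and 5.90 keV for manganese.

2. Keep that crystal mounted and collect at both 0.98 and 1.305 Å without merging Friedel pairs. This matters most, because zinc's anomalous signal collapses once you pass its edge at 1.283 Å.

3. Make two anomalous difference maps with phases from your refined model, truncating both to the same resolution.

4. Work out the long-to-short peak ratio site by site, using any sulfur peaks to allow for unequal noise. Zinc's f″ drops from about 2.5 to 0.5 electrons, giving 0.2. Manganese's climbs from about 1.3 to 2.1, giving 1.6. A value between them may mean shared occupancy.

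5. If a peak climbs, let the fluorescence name the metal, since iron, cobalt, nickel and copper would climb too. Bracket additional edges if needed. Manganese's is at 1.896 Å.

6. Complete refinement with the appropriate scattering factors and distances of about 2.0–2.1 Å for Zn–O or 2.15–2.2 Å for Mn–O. Confirm that metal and ligand B-factors are similar and residual density is flat. Refine occupancies individually if sites look depleted, especially with citrate present.

If you find zinc, proceed with your design. If you find manganese, establish which metal your working catalyst needs, because a crystal cannot settle that or the physiological cofactor. Should beam time be unavailable, compare your metal peaks with sulfur's, send protein for elemental analysis and treat the model as provisional.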